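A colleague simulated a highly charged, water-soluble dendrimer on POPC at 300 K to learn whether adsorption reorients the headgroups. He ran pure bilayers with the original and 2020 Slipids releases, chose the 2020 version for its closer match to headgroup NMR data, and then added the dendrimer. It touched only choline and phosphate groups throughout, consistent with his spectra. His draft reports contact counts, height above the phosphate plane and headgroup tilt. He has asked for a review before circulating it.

The parameter choice is appropriate. Selecting a release by headgroup agreement goes wrong when the solute lies near the esters or its depth is measured against them. In POPC, the 2020 update worsens upper sn-1 order and loses the deeper position of the sn-1 ester, with no telltale change in area per lipid. This dendrimer touches only choline and phosphate, and every reported quantity refers to those groups. He can keep the update and finish with the usual steps.

1. Confirm that the two pure bilayers were run under identical conditions. With Verlet lists, particle-mesh Ewald and dispersion corrections, 1.4 nm is suitable for both cutoffs.

2. Document the selection. For each headgroup and glycerol hydrogen, calculate S = ⟨3cos²θ − 1⟩/2, where θ is the angle between its C–H bond and the membrane normal. Give the mean absolute deviation from NMR for each release.

3. Compare area per lipid and thickness with experiment at 300 K. For the Luzzati thickness, use the distance between the points where water density falls to half its bulk value.

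4. Discard the approach period from the dendrimer trajectory. Center the bilayer, then measure the dendrimer's height above the mean phosphorus position in the nearer leaflet.

5. Count choline and phosphate contacts separately, using a stated distance cutoff.

6. Calculate the angle between each phosphorus-to-nitrogen vector and the outward normal. Compare lipids touching the dendrimer with those in the pure bilayer run with the same release.

7. Attach block-averaged uncertainties to the heights, counts and angles, and claim reorientation only if the shift clearly exceeds its uncertainty.

The draft should name the release and acknowledge that its headgroup order, although improved, still differs from experiment. With those routine details included, it is ready to circulate.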